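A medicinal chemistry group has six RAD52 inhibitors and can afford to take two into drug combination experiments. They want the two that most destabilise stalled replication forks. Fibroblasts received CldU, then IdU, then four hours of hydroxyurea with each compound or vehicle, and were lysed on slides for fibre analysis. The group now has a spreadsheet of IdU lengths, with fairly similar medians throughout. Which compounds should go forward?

The ranking depends on what sets a tract's length. Picture a reversed fork whose arm pairs two nascent strands, each labelled over length L. Resection removes a from one and b from the other. Either strand can stain, so in this simplified model:

Visible length ≈ L − min(a, b).

When b is zero, even extensive resection is invisible. RAD52 inhibition appears to favour such asymmetry, so the spreadsheet could rank noise. Removing the single-stranded overhang with S1 nuclease gives:

Digested length ≈ L − max(a, b).

Therefore, repeat the treatments with and without 50 µM mirin, including unstalled controls. Permeabilise in cytoskeletal buffer with 0.5% Triton X-100 for 5–10 minutes and wash. Incubate for 30 minutes at 37°C in zinc-containing S1 buffer at pH 4.6, with or without 20 U/mL enzyme, then wash, scrape and spread.

Rank compounds by mirin-sensitive IdU shortening relative to digested vehicle, using dual-labelled fibres. Because daughter-strand gaps are also cut, verify that the leading compounds increase native staining of pulse-labelled DNA. Support for this effect is limited to one inhibitor in one line, so replicate the ranking before committing.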